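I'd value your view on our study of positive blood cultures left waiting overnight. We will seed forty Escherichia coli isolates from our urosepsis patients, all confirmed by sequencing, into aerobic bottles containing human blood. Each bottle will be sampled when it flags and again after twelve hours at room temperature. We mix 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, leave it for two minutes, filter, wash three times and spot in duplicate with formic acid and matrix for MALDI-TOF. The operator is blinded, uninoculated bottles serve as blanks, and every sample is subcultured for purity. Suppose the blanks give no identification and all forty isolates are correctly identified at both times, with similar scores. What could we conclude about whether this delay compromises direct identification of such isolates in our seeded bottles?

Twelve hours at room temperature allows further growth, entry into stationary phase and some breakdown of blood cells, any of which might change a spectrum. Identification relies largely on abundant, fairly stable proteins, many of them ribosomal, so it is biologically reasonable for E. coli to remain recognizable. Sampling each bottle twice tests that directly, without differences between bottles confusing the comparison.

The harshest step is the detergent at pH 11.7, which could damage bacteria as well as lyse blood cells, and might affect older cultures differently. That would be a serious alternative explanation if identifications failed or scores fell. Here the exposure is brief, and every isolate is identified at both times with similar scores, so enough material evidently survives. Extra growth might offset some loss during preparation, but that would still be a successful identification after the delay, which is the outcome you care about.

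Could the successes be false? The negative blanks argue against blood, medium or reagents producing a match, and the purity subcultures address contamination. Blinding limits selective handling of the spectra. MALDI-TOF cannot reliably separate E. coli from Shigella, but sequencing has already established what you put in. None of these gives me a reason to doubt the paired result.

The remaining limit is sample size. You have forty independent isolates, since duplicate spots add no new strains, and zero failures in forty gives a one-sided 95 percent upper bound of about seven percent on the failure rate. Occasional failures therefore remain possible. Patient bottles containing antibiotics or mixed organisms could also behave differently, but your question is about seeded bottles, and you need no extra experiment to answer it.

I would go ahead as designed and, given those results, conclude with good confidence that a twelve-hour wait at room temperature did not detectably compromise direct identification of these urosepsis E. coli isolates in seeded aerobic bottles using this method. Report the forty paired successes with that bound and the paired score differences.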